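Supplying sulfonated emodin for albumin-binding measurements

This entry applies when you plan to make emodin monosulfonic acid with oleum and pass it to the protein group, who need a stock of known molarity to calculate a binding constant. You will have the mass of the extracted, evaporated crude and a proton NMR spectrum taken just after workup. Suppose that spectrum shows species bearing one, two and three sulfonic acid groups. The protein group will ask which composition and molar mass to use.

1. Do not calculate an average molar mass from the first spectrum. The crude changes with time, so the binding constant would be assigned to a composition that may no longer be in the vial.

2. Stir the crude for three hours in acetonitrile/hexane at room temperature. This is the essential step, because the di- and trisulfonated emodin in it loses the additional sulfonic acid groups in about that time, leaving one monosulfonic acid. There is no need to fractionate the early mixture or reject the batch.

3. Repeat the proton spectrum at one and three hours, so that you see the conversion finish. Continue if it is incomplete, and stop if unsulfonated emodin emerges.

4. Purify on silica using 10:1 ethyl acetate/ethanol, since crude weight includes more than product. Plan on a yield of about three quarters.

5. Confirm the structure by carbon and two-dimensional NMR, because the mass and proton count alone do not locate the group.

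6. Prepare the stock from purified, dried material. Use 350.3 g/mol for the anhydrous free acid, and send the final spectrum with it.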